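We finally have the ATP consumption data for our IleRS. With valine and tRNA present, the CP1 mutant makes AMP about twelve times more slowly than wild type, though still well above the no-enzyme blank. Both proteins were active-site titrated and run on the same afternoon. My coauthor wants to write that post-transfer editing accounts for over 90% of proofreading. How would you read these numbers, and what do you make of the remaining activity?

The numbers show that about 92% of AMP formation depends on an intact CP1 site under these conditions. That fits dominant post-transfer editing, but doesn't establish its share in wild type, because CP1 mutations can also alter tRNA-dependent pre-transfer editing and redirect flux. If yours is the conserved Asp-to-Ala change, it can also slow aminoacylation severalfold, so part of the drop may be slower turnover. This varies between orthologues, so compare both proteins' isoleucine charging rates.

The remaining 8% most likely comes from Val-tRNA synthesis itself, plus any pre-transfer hydrolysis of Val-AMP in the synthetic site. Residual deacylation and adenylate release could also contribute. I'd separate them this way:

1. Omit tRNA. Activity that persists indicates tRNA-independent editing, provided it disappears without valine. Your no-enzyme blank cannot exclude contaminating activities.
2. Measure Val-tRNA alongside AMP for both proteins. Each mischarging event yields one AMP, so only the excess indicates hydrolysis, and a rate ratio near one in the mutant means no detectable pre-transfer editing. The mutant may also fill the tRNA pool, lowering its apparent rate.
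3. Follow deacylation of preformed Val-tRNA against a buffer control to see whether the mutant is really editing-dead.

To assign a percentage, you would also need single-turnover valine transfer rates to compare with adenylate hydrolysis. For now, I'd write: "The CP1 mutation reduced AMP formation approximately twelvefold, consistent with a major role for post-transfer editing, although slower turnover may contribute."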